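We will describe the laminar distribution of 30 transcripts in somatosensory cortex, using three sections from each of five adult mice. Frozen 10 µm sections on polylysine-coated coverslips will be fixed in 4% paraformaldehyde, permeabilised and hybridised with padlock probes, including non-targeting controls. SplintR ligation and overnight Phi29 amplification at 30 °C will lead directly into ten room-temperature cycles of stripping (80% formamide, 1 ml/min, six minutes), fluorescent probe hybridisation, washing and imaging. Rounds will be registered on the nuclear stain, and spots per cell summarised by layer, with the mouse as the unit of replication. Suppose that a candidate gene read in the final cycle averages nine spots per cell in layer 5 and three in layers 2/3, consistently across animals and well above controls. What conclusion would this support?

Because this gene is read last, we should consider whether repeated formamide stripping under flow, with no fixation after amplification, could have removed enough product to distort the pattern. Formamide at room temperature melts the short duplexes holding the detection probes, but it does not cut the amplified DNA. Each rolling-circle product is a very long strand, collapsed into a ball and entangled in fixed tissue, so most should remain through the total of about an hour of stripping.

Some loss could lower the absolute counts. To create a threefold difference from equal starting values, however, layers 2/3 would have to lose two thirds of their products even if layer 5 lost none, and do so consistently in five mice. These layers lie a few hundred micrometres apart in the same section and receive the same reagents and flow, so any gradual loss should be similar and largely cancel in the ratio. Local lifting of tissue on that scale would be evident in the nuclear images used for registration.

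We will therefore average the three sections from each mouse and compare layers within animals, reporting the five paired values and their ratio with a confidence interval. Counts will be treated as relative measures, since padlock probes detect only a fraction of transcripts. With signal well above the non-targeting controls, the result supports laminar enrichment of the candidate transcript, at about three times as much per cell in layer 5 as in layers 2/3.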